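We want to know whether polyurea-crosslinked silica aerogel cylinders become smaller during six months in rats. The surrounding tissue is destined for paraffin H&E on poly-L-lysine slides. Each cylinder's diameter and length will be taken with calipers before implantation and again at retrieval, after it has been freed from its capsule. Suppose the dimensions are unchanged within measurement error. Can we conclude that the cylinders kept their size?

Yes. Work out which steps lie between the implant in the animal and the number in the notebook.

For a size read from a stained section, those steps include cutting, mounting and staining. This aerogel adheres poorly to poly-L-lysine, silane and Superfrost slides and readily detaches early in H&E. That is why sections meant to show it need egg albumin-coated glass, and why a gap alone cannot establish degradation.

Your numbers come from calipers applied to the whole cylinder at retrieval. No slide has been involved at that point, so slide adhesion cannot affect them. The difference between the two readings is simply the change in size plus measurement error.

Use the same calibrated calipers and light pressure on both occasions, and average repeated readings. Calculate volume as V = πd²L/4, where d is diameter and L is length. Percentage change is then 100 × (V at retrieval − initial V) / initial V. Summarize the changes across animals with a confidence interval, and report that the cylinders kept their size within that precision.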